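Dear student,

About 200 pmol of an appetite-suppressing hormone, injected into the brain, works normally in mice carrying the human receptor MC4R. A fifth of that reveals that they are less sensitive than their littermates. The larger dose simply carries both kinds of mouse to the full effect.

Similarly, a reporter gene that dims when bacterial secretion is blocked can stay bright with secretion nearly halved, probably because its feedback responds only to drastic inhibition. Each readout is flat over a range where the underlying activity changes considerably.

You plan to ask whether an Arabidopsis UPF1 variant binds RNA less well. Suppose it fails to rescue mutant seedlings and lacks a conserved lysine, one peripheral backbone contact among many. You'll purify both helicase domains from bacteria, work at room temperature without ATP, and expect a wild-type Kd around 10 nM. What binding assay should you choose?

So tight an interaction is easily pushed onto its own plateau. Micromolar RNA in a pulldown would act like the larger injection, and the band, like the reporter, could declare a damaged protein healthy.

One missing contact can leave recovery near wild type, whatever the conservation or phenotype, probably because the other contacts suffice so far above Kd. Labs differ on this, and in plants it remains a suspicion to test. Run gel shifts with 0.2 nM RNA and twofold protein steps from 1 nM to 1 µM, and compare the concentrations that shift half the RNA.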